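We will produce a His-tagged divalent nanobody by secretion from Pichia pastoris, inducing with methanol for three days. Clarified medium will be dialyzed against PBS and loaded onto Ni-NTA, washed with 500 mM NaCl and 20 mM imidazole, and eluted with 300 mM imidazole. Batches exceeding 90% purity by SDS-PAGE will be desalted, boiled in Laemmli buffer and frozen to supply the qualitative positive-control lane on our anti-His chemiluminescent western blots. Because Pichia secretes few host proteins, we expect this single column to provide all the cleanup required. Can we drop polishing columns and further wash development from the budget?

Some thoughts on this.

The material only has to give a recognizable anti-His band showing that transfer and detection worked. That requires the tag to survive production, the protein to survive storage, and any contaminants to contribute no misleading signal.

Three days of methanol induction can expose a secreted protein to proteases, which may remove the tag or cut the linker between the two domains. Molecules that have lost the tag will mostly pass through Ni-NTA. Linker cleavage could leave a tagged fragment near 15 kDa beside the roughly 30 kDa product, but extensive cleavage would fail the purity criterion, and a faint second band would not spoil a qualitative control. Boiling in Laemmli buffer and freezing make further proteolysis unlikely.

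A protein stain could overlook some contaminants. Pichia releases mannans and heavily glycosylated proteins that stain poorly, so 90% on a gel need not mean 90% by mass. That could matter for cell assays or a quantitative standard, but nothing here depends on an accurate mass or biological activity. A host protein generating chemiluminescence by itself is also a small concern, since it would have to copurify, remain active after denaturation and migrate near the nanobody to be mistaken for it.

Medium components and low pH can impair nickel binding, but dialysis against PBS addresses both. Some anti-His antibodies require a particular tag position, although a mismatch would be obvious on the first blot, and extra purification would not cure it.

None of these risks is likely to compromise this use. Polishing columns and further wash development can be dropped with high confidence, and the single column run as planned.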